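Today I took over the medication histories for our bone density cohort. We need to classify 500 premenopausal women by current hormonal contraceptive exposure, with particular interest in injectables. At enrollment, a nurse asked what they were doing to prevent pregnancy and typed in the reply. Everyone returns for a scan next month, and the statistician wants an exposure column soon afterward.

If I code those replies directly, some exposed women may land in my unexposed group. Omissions go well beyond withdrawal and periodic abstinence. In household surveys, modern use can be missed just as much, and naming implants and injectables sometimes doubles their reports.

At the scan, I will repeat the question for the past month, then have the nurse describe and ask about every remaining method with everyone, recording those answers separately. The evidence is mixed and may not transfer to our cohort, so I will compare both answers and check injection and insertion dates.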